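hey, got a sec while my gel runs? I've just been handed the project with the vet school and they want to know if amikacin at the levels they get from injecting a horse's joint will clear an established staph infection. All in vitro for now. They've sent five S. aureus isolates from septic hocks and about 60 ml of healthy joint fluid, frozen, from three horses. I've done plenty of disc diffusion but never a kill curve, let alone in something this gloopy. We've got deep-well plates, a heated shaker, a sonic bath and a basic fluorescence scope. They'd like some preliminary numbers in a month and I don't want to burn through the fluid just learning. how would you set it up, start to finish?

I'd grow visible clumps overnight in small volumes, since these form in infected horse joints too, then add amikacin and count survivors. Spend week one on broth MICs and a practice kill curve, week two piloting one isolate in fluid, and the rest on three independent runs.

- Pool the fluid, spin out debris, check sterility and freeze aliquots. Use wide-bore tips.
- Inoculate 200 µl per deep well at about 10⁶ CFU/ml. Shake under a breathable seal at 37 °C for a fixed 18 hours, since age changes tolerance. Confirm each isolate has clumped.
- Dose at the vets' peak and 24-hour joint concentrations, alongside untreated wells and matching broth cultures.
- Harvest whole wells at dosing, 6 and 24 hours, because clumps make subsampling unreliable. Duplicates for five isolates over three runs use 42 ml.
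- Wash twice to remove amikacin, digest with proteinase K (try 100 µg/ml for 30 minutes) and sonicate for five minutes. In the pilot, check dispersal under the scope and that counts don't fall.
- Plate tenfold dilutions plus the remaining sample, and read at 48 hours to catch small colonies.

Joints can also hold microscopic aggregates, which may respond differently. If 9 ml is spare, repeat one isolate from 10⁵ CFU/ml, dosing at about 6 hours. Timing varies between labs, so check for 5 to 30 µm aggregates under the scope first.

Report log drop from dosing, with three logs counting as bactericidal. Tell the vets which sizes you tested, that no colonies means below detection, and that a constant peak concentration overstates exposure in a real joint.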